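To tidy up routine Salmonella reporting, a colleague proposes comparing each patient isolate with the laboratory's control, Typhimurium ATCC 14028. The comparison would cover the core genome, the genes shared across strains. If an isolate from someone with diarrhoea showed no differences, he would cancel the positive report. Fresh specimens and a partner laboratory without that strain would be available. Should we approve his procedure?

Most people would blame the control and cancel, but that risks erasing real infections. In the ATCC 14028 lineage, patient isolates with no known laboratory link often match stocks exactly.

He should check handling records and patient exposures, look for acquired genes, and have the partner culture a fresh specimen. Regrowth confirmed by sequencing establishes presence. No growth suggests contamination if the control was handled alongside the original, and otherwise leaves the source unresolved. Revise the procedure to keep symptomatic patients as provisional cases unless independent evidence indicates contamination.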